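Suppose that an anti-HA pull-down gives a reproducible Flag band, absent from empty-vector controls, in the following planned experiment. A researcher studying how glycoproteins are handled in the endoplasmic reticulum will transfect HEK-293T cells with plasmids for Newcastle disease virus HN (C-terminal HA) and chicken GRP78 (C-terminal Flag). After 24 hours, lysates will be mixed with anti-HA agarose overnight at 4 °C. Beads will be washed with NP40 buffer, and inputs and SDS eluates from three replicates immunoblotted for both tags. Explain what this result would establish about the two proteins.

Anti-HA agarose captures HA-tagged HN along with proteins that remain attached through the detergent washes. SDS releases this material, and a Flag band at about 78 kDa identifies recovered GRP78. Provided the inputs show comparable GRP78-Flag, its absence from the pull-down lacking HN-HA shows that recovery depends on HN and is not simply sticking to the beads.

One feature of the constructs deserves thought. GRP78 normally ends in KDEL, its ER retrieval signal, and a tag placed after that sequence can mask it. This would matter if it kept the two proteins from meeting in their usual compartment. However, GRP78 still enters the ER through its N-terminal signal peptide, and its substrate-binding domain is intact. Newly made HN folds with its large ectodomain in the same lumen. Weaker retrieval would let some GRP78 escape, but would not be expected to create an association with HN.

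The result therefore establishes that chicken GRP78 and HN associate in a complex recoverable from co-expressing HEK-293T cells, without needing any other viral protein. This fits the normal role of GRP78, also called BiP, in binding glycoproteins as they fold and assemble. As with any co-immunoprecipitation, it does not distinguish direct contact from binding through a partner, or show that HN needs GRP78 to mature. It is good evidence of a physical association, most plausibly that of a chaperone with its client.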